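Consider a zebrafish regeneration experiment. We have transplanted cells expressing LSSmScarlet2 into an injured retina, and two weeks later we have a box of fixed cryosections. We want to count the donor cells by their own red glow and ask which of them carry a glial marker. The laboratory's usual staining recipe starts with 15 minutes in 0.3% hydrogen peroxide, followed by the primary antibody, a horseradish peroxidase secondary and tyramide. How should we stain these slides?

Leave out the peroxide block, and detect the glial marker with a far-red fluorescent secondary, which needs no peroxide. That 0.3% sounds gentle, but 15 minutes at room temperature can extinguish LSSmScarlet2 completely, so a successful graft would look empty. Resistance to acid or denaturants does not protect these large Stokes shift red proteins from peroxide. Before you stain the whole box, photograph the same cells before and after your full procedure at identical settings, alongside a section kept in buffer, and make sure the faint cells are still countable.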